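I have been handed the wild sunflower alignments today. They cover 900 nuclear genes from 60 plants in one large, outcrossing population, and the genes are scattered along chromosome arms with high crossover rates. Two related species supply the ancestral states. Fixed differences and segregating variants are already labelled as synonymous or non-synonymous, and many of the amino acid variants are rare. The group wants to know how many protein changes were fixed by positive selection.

A hasty count using every polymorphism would underestimate adaptation, because those rare amino acid variants include harmful ones that will seldom fix. Do I also need to rethink the usual upper cutoff? That matters in non-recombining sequence, where sweeps drag weakly deleterious mutations to fixation and discarding high-frequency variants inflates the estimate. These genes recombine freely, however, so beneficial alleles can shed their passengers.

I will keep the usual derived frequencies of 15–75% and calculate a = kA − kS × PA/(PS + 1), with k counting fixed differences, P retained polymorphisms, A non-synonymous changes and S synonymous ones.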